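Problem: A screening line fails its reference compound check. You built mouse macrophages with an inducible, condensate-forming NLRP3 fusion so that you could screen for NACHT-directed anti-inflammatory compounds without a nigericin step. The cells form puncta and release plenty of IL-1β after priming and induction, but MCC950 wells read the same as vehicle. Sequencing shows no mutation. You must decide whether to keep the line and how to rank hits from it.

Keep the line until you have tested NACHT dependence another way. Clustering that activates NLRP3 can also make it resist MCC950, probably by loosening the closed conformation that the drug stabilizes. Dosing before expression does not fix this.

Titrate CY-09 (1.5–6 µM), oridonin (0.5–2.5 µM) and RRx-001 (0.1–0.5 µM), adding them 30 minutes before LPS and inducer. Collect about 11 hours later and calculate 100 × treated/vehicle. Accept only doses that spare a trimerized pyrin domain, which signals without NACHT. Verify your MCC950 on R258W and nigericin-stimulated wild-type NLRP3, and test a Walker A version of the fusion.

If the alternatives inhibit and the mutant is silent, the line reports NACHT activity, and one of those inhibitors can be your reference. However, the screen may miss compounds that act like MCC950, so rank or reject candidates only after testing triggered wild-type cells too. If nothing inhibits and ATP binding is dispensable, choose another line.

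Evidence for this resistance is limited to engineered mouse cells, so measure human potency separately.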